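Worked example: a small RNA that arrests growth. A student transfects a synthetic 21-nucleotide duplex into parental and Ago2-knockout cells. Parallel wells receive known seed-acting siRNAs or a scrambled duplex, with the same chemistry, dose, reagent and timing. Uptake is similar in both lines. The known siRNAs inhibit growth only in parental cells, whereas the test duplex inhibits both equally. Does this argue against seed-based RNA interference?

It does. Such a reading becomes unsafe when the test RNA comes from a vector, because Ago2 loss can disable transfected siRNAs while sparing expressed shRNAs. One would then need to see rescue of a similarly expressed seed-acting control. That discrepancy is inconsistent across laboratories and should be checked whenever a vector is used.

Here, every RNA was transfected alike, so the controls already represent the test duplex. Normalize to the scrambled wells within each genotype, report evidence against seed-based RNAi, and proceed to other explanations for the arrest.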